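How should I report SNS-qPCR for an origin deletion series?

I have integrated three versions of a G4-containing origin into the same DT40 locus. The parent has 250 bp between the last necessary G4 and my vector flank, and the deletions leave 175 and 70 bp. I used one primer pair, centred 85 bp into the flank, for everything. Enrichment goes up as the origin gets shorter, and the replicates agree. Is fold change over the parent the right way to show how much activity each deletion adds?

Best answer: First remeasure all three with amplicons equally far from the G4. At present you are sampling at 335, 260 and 155 bp. Each amplicon reads one point on a peak, however long the nascent strands are, and sliding it towards the motifs by under 200 bp can about double the signal. Your trend could therefore appear with no gain in activity, and it would replicate perfectly well.

1. Mark the 3′ end of the last necessary G4 as position zero, with numbers increasing downstream along the G-rich strand.
2. Pick a common distance, D, at which you can amplify the insert specifically in all three lines. About 330 bp is workable, though it is not a known optimum. Use amplicon midpoints throughout.
3. Subtract each construct's intervening length from D to find its position in the flank. You get 80 bp for the parent, 155 bp for the smaller deletion and 260 bp for the larger one. A mismatch of about 20 bp is tolerable, so your existing pair will serve for the parent.
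4. Make standard curves from each line's genomic DNA, so that primer efficiency does not masquerade as activity. Report enrichment relative to a strong endogenous origin from the same preparation, corrected for copy number, alongside a background site roughly 5 kb away.
5. Use every pair on every construct that carries its target, with two or more independent clones each. Plot the results against distance from the G4.

If the points fall along one curve, the origins are probably equally strong. If a deletion stays higher at several matched positions, report that fold change. If its profile is displaced or wider, initiation may no longer be anchored to the motifs, and one number would mislead. Replication timing can help there, but it is an imperfect proxy.

Do not simply halve your old values. The twofold estimate has a narrow basis, and your own curves will show how much position matters.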